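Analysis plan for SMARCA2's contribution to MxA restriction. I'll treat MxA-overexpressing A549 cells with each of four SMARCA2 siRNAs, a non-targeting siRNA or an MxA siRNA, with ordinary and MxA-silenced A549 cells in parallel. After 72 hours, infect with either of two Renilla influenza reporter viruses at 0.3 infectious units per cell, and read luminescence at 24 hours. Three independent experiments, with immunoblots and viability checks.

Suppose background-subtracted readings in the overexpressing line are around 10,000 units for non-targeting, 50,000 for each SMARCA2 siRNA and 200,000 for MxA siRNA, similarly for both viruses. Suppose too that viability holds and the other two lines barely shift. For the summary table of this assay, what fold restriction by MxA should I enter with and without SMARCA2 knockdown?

I need the signal without MxA divided by the signal with it. With SMARCA2 intact, that is 200,000 over 10,000. With SMARCA2 knocked down, it is 200,000 over 50,000, provided I can use the same unrestricted reference for both.

That proviso is my first concern, since the overexpressing line has no double knockdown. If losing SMARCA2 helped the virus regardless of MxA, the proper reference would be higher. To erase the apparent loss of restriction, it would have to rise fivefold, to about a million units. But the ordinary and MxA-silenced cells barely shift, which argues directly against a general effect of that size. Agreement among four siRNAs and preserved viability also support a specific effect.

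Next I wonder whether this could be peculiar to Renilla or the reporter viruses. A general boost to luciferase expression or stability should also appear in the other two lines, and it doesn't. An artefact would have to be fivefold, shared by both viruses and confined to cells expressing MxA, which is much less plausible than relief of restriction. Infectious yields of unmodified virus might give different ratios, but the table summarises this assay, so that doesn't change the entries.

Residual MxA after its siRNA could make 200,000 an underestimate of the fully unrestricted signal. The immunoblots will show how much remains. Any correction would raise both ratios by the same factor, so I only need to name the reference in the legend.

I would enter 20-fold restriction with non-targeting siRNA and 4-fold with SMARCA2 knockdown, for each virus, defined as reporter activity in MxA-siRNA-treated overexpressing cells divided by that in the stated condition. SMARCA2 knockdown thus weakens MxA restriction about fivefold without abolishing it.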